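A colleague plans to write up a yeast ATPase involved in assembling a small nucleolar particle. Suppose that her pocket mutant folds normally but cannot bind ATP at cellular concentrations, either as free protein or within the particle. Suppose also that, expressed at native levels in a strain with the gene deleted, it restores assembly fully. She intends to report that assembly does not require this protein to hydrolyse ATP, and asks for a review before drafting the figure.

The conclusion is sound. Rescue by an inactive mutant deserves suspicion when the protein can still take up ATP and its inactivity rests on a steady-state or free-phosphate assay. Those assays can overlook one cleavage whose products stay in the pocket, and one cleavage per particle may be all that assembly needs. Human RIOK1 D324A is the cautionary example. Although called kinase-dead, it probably cleaves ATP, since on matured 40S subunits it holds density matching ADP and a phospho-aspartate. A mutant of that sort calls for a single-turnover assay that counts bound ADP.

Her mutant, however, does not bind ATP at the concentrations found in cells, even inside the particle. It therefore has no opportunity to split even one molecule there. The deletion excludes help from the wild-type enzyme, and native expression excludes compensation by excess protein.

A radiolabelled time course would add nothing to this argument. She should draft the figure and state that ATP hydrolysis by this protein is dispensable for assembly under her growth conditions.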